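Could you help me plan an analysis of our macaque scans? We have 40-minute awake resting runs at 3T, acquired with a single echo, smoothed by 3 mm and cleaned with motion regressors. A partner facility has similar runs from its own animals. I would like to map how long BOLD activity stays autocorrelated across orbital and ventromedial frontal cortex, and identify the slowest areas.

Build the plan around separating slowness from signal quality. In smoothed human scans, frontal voxels with susceptibility dropout can show longer autocorrelation, apparently because their noise is slow. A raw map could therefore rank your worst voxels highest. Human findings vary, and macaque air spaces differ, so treat this as something to test.

1. Calculate voxelwise temporal signal-to-noise ratio (tSNR) as the mean before denoising divided by the temporal standard deviation.
2. Fit autocorrelations through roughly 100 seconds with a·exp(−bt) + c. Record ln[a/(0.1 − c)]/b as the decay time, flagging voxels where c is at least 0.1.
3. Plot decay against tSNR. A downward slope is the warning sign. Repeat without smoothing, since dominant thermal noise could reverse it.
4. Most importantly, regress out tSNR at each facility separately and correlate the residual maps in a common template.
5. Compare with a sensory area that has good signal, including a comparison matched on tSNR.

Nominate areas that stay slow at both facilities, while acknowledging that shared head anatomy can also reproduce an artifact.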